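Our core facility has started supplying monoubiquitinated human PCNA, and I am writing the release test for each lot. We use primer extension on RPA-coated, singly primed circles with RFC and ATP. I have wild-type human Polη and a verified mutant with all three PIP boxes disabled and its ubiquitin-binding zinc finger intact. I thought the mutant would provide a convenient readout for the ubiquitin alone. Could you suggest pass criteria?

Specify that a good lot decreases extension by your mutant. Its zinc finger needs at least one PIP box to stimulate, and loaded clamps apparently obstruct the primer end, so requiring rescue or no change would fail good lots.

Run both polymerases without clamp, with unmodified PCNA and with your lot. Divide each fraction extended beyond a fixed length by that enzyme's no-clamp value. Both mutant ratios should be below one. Read ubiquitin function from wild type, which your lot should stimulate more than unmodified PCNA does. The evidence is qualitative, so derive limits from replicates of trusted lots.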